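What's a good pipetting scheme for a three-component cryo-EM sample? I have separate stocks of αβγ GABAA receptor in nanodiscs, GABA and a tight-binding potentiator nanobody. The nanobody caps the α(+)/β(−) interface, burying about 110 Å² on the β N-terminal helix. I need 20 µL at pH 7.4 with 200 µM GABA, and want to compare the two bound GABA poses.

Best answer: One of your ingredients encourages the protein to close around another. Whenever that's so, the same final mixture can give different complexes, because a site that closes while vacant may admit its ligand too slowly to fill before freezing.

Small as it is, your nanobody's β contact seems able to rock that subunit and close its loop C, over on the GABA-binding face. That could cost you one of the two poses.

Treat this as a prediction, since it rests on little evidence: potentiator before agonist leaves the contacted subunit's pocket closed but empty, despite the distant epitope and ample GABA. Pipette receptor and GABA together and preincubate, say for fifteen minutes. Add the nanobody last, with 200 µM GABA in its buffer too, and record the intervals. Before comparing poses, refine in C1 and verify that both ligands appear at the same contour.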